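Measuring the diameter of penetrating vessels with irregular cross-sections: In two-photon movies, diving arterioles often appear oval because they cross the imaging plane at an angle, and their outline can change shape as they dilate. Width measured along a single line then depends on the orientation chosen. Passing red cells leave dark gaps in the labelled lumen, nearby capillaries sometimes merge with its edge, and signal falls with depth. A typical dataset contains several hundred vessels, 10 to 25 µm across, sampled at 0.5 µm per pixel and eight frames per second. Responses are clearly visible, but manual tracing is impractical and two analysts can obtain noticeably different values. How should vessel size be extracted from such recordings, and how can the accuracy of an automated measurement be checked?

Measure lumen area using thresholding in Radon space (Gao and Drew, 2014), which tolerates changing shapes and noise. Register the movie, crop each vessel, subtract background and average three or four frames to fill red cell gaps. Mask adjoining capillaries and flag abrupt area jumps.

Report fractional area change or equivalent diameter, remembering that 10% in diameter is about 21% in area. Tilt inflates area but cancels in ratios if constant. For absolute diameter of tilted, round vessels, use a fitted ellipse's minor axis.

Validate on simulated vessels of known size with realistic tilt, blur, gaps, neighbours and noise, including some that dim without dilating. Then compare about 30 real vessels across depths with two blinded analysts using Bland-Altman plots, and freeze the settings before batch processing.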